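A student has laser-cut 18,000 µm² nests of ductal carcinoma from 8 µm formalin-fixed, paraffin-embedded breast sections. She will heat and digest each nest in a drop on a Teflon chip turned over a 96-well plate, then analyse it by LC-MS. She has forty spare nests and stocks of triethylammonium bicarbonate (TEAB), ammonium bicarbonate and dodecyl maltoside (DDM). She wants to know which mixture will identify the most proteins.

**1. What produces the protein count?**

It reflects the peptides that are released and escape sticking to surfaces. DDM limits sticking in tubes, but a hanging drop touches only a little Teflon, so there is probably little loss to prevent. Detergent also weakens the surface tension supporting the drop.

**2. Will a little DDM beat none, and what should she use?**

Expect the most identifications with none, and fewer as it rises. She should use 13 µL of plain 25 mM TEAB, which tends to outperform both stronger buffer and ammonium bicarbonate. After inverting over a prechilled plate, she heats at 90 °C for 40 minutes, block lid off, and cools for five. She adds 2.5 µL of 10 ng/µL trypsin/Lys-C, digests in the hanging drop for one hour at 37 °C, and stops with 1 µL of 10% formic acid.

**3. How can she be sure?**

Results differ between laboratories. She should prepare at least five matched nests each with 0%, 0.02% and 0.2% DDM, search each condition separately, and compare identifications, variability and missed cleavages.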